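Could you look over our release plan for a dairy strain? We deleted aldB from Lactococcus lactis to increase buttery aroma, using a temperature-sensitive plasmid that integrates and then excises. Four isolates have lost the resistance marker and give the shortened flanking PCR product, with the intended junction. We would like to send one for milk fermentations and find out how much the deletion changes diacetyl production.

Before shipping, establish that aldB is absent from the entire genome. In Bacillus subtilis, this style of deletion can leave a copy of a single-copy target at another locus, unseen by junction and marker tests. That evidence is brief and does not show that Lactococcus behaves alike. Still, an expressed copy could make you underestimate the deletion's effect, and you can check cheaply.

1. Purify all four isolates and extract DNA. Make sure your flanking primers lie outside the homology arms, and confirm backbone loss by PCR.
2. Most importantly, run a PCR whose two primers sit entirely within the deleted portion of aldB and match nowhere else in the parent.
3. Use the parent as the positive control and a reaction without template as the negative. Amplify a housekeeping gene from each extract so that poor DNA cannot pass for a deletion.
4. Release an isolate only if it lacks the internal product and the controls work. Restreak any positive, test a new extract and reject it if the band remains.

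A blank excludes only the segment amplified. You can skip this PCR if deep whole-genome sequencing already shows no reads from the deleted region.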